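An inhibitor's known target tends to receive credit for all of its effects. The compound S0859, for example, is applied to neurons to stop bicarbonate transport, but can also silence GABA-A receptors, which regulate firing. Because both influence the recording, a receptor effect can pass for a transporter effect. Any readout with two inputs is open to this confusion.

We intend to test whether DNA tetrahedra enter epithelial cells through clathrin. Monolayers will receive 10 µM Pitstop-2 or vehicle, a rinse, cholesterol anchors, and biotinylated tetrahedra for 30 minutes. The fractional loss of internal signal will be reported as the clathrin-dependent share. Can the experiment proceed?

This readout also has two inputs, and suppressing either lowers it. Entry takes the transporter's place, and docking on the membrane takes the receptor's. Poorer docking would be misreported as clathrin dependence.

Endocytosis inhibitor pretreatment reduces both binding and uptake of DNA nanospheres in endothelial cells, synthetic anchors notwithstanding. The mechanism is unknown, and the same double decline should be suspected here. First add a binding assay at 4 °C, with and without pretreatment. In the uptake experiment, stain external and internal tetrahedra in different colours, normalising each to vehicle. Withhold the pathway assignment unless uptake is lower than in vehicle cells titrated to the same surface signal.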